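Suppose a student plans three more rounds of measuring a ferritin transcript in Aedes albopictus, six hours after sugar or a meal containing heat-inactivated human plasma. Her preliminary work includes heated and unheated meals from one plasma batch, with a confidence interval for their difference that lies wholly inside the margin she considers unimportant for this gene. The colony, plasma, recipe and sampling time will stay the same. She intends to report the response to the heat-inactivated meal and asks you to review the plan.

The plan is sound. A design with only sugar and a heated meal deserves scrutiny, because heating human plasma changes hundreds of host transcripts in this mosquito at six hours and eliminates the rise in Wolbachia RNA. Without a matched unheated meal, an investigator can mistake a consequence of the preparation for a lack of response to blood.

This student has already made the necessary comparison. Both meals came from the same plasma, and she examined the gene and time point she will be using. Her evidence is also stronger than a nonsignificant test, which might merely reflect noisy data. The confidence interval excludes any difference large enough to matter for her question.

Because the conditions are staying the same, another unheated group in every round would use mosquitoes and reagents to answer a settled question. She should draw both diet groups from one cohort each time, normalize to her usual reference, and name the heated meal in her conclusion as she intends. Approve the three rounds with two groups each.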